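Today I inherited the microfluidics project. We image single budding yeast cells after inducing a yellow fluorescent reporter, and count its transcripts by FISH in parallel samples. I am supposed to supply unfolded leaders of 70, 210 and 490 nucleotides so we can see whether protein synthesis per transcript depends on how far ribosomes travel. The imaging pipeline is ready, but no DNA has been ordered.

The standard route would be to optimize the 490 for minimal pairing and chop pieces off its front. The trouble is that the optimizer can drift toward cytosine-rich motifs that suppress initiation. My longest leader would hold the most, and I would be filming a response to motif dose. Imaging more cells could never separate that from distance.

So my first job is a filter that rejects known repressive motifs and upstream start codons anywhere in a finished leader. If I cannot assemble a list, I will outlaw consecutive cytosines and note that this shortcut is unproven.

Chopping the front might also disturb ribosome recruitment. All three leaders will therefore share their opening 45 nucleotides and start context. I will check pairing in each complete transcript, then tally motifs and mildly stimulatory adenine-rich tracts. A separately designed 210 and a distal hairpin will serve as controls.

Once transcript starts are confirmed, I tentatively expect synthesis per mRNA to roughly halve, though my reporter may differ. A much bigger drop means rewriting the added stretch at the same size before blaming scanning.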